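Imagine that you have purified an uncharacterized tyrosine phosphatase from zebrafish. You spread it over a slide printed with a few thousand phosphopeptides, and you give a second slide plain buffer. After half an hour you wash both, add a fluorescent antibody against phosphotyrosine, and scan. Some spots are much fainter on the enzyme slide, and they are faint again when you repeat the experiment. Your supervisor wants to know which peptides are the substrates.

What have you actually measured? You know that less antibody bound. Perhaps the phosphate is gone, but perhaps your protein is sitting on top of it, or a contaminant has attacked the peptide. All three can favor particular sequences, and all three will repeat beautifully.

So ask first whether the fading needs catalysis. Run buffer, active enzyme, and a catalytically dead mutant at the same concentration. For each well-stained spot, the loss is one minus treated signal over buffer signal. A dead enzyme can give you even more hits than a live one. Don't simply subtract them, though, because cysteine mutants can hold on to real substrates. Then repeat with 100 micromolar orthovanadate, and separately with 600 micromolar soluble phosphopeptide. Each should keep the spots bright. But each can also stop the active site from binding, so you still haven't excluded masking.

That is why you next look for the protein itself. Probe a treated slide with an antibody against your enzyme, and see whether the hits light up. Strip other slides, including buffer controls, with six molar and then three molar urea, twenty minutes each. Wash with water and stain for phosphotyrosine. If the signal returns, it was hidden. If it stays low, a chemical change is more likely.

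Now comes the test that matters most, which is finding product. Take soluble versions of your best hits, a random non-hit, and a known substrate. Add enzyme, stop samples at several times with one percent trifluoroacetic acid, and measure both peptide forms by HPLC. The hits should convert, and the non-hit should not.

Finally, fit initial rates to v = kcat[E][S]/(KM + [S]), with concentrations on both sides of KM, and compare kcat/KM with related enzymes. If even your winner is slow, let structural relatives suggest non-protein substrates.

For today, tell your supervisor that you have candidates with reduced staining, and that any motif is provisional.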